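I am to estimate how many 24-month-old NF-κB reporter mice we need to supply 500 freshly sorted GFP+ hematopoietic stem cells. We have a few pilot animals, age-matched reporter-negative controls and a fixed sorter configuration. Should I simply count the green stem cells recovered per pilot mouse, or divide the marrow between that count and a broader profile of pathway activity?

Autofluorescence in old marrow is the obvious worry, but the age-matched negatives let me set the threshold for it.

I notice that I would be counting occupants of a gate that cells can leave. That understates activity when removal speeds up, much as the recycling marker LC3 can dwindle when cellular recycling accelerates. Old stem cells can likewise show fewer positives despite greater signaling, possibly because activated cells differentiate and weak activity is invisible.

But that only hurts if I infer signaling. My question is yield, and departed or dim cells will be equally unavailable on sorting day. I'll take the simple count, divide 500 by the recovery per mouse, and round up with my usual allowance for variation between animals.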